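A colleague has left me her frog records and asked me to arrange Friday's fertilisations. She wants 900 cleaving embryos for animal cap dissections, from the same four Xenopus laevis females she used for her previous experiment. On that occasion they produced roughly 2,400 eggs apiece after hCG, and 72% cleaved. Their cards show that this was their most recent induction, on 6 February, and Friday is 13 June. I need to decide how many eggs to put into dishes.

These are the same frogs, so does reusing them change my sums? It would if they had ovulated just a week earlier. In that case I'd expect similar clutch sizes but budget for only about two-thirds of the previous cleavage rate, as a precaution against poorer fertilisation.

February to June is over four months, though. They have had a full rest, and Friday is an ordinary induction. I have no reason to discount either their egg numbers or their fertility.

I'll simply divide the target by the recorded rate: 900 / 0.72 = 1,250 eggs. Four females should give something like 9,600, which leaves plenty over. I'll prepare dishes for 1,250, with our customary few spares.

Any frog can have a poor clutch, so I'll take eggs from all four and keep them in separate dishes. Once the first divisions show, I'll score about 200 from each and fertilise more if we're running short. Then I'll add the counts and the date to their cards.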